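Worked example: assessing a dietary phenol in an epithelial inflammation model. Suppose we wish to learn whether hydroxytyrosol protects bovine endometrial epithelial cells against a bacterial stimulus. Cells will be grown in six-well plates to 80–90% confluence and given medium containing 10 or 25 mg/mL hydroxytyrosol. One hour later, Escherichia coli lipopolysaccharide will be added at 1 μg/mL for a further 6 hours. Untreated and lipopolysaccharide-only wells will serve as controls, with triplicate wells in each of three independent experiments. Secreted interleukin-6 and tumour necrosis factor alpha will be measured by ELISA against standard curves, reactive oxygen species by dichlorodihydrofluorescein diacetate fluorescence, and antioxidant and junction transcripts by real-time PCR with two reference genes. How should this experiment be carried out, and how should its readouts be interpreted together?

The experiment should not be run at these doses, because they will almost certainly kill or severely injure the cells, and lower readings could not be interpreted as protection.

Hydroxytyrosol has a molar mass of about 154 g/mol, so 10 and 25 mg/mL correspond to roughly 65 and 160 mM. Cell studies usually use around 10–100 μM, about a thousandfold less. At the proposed concentrations, this catechol would oxidize in the medium to produce hydrogen peroxide and reactive quinones, while also raising osmolality substantially over the seven-hour exposure.

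Dying cells secrete less interleukin-6 and tumour necrosis factor alpha, and cannot properly activate or retain the fluorescent probe. These readouts could therefore fall together and mimic protection. Reference genes cannot rescue measurements from a dying monolayer, and neither planned control reveals toxicity from the compound itself.

First check whether the intended unit was μM or μg/mL. Then test roughly 1–200 μM for seven hours, with and without lipopolysaccharide, using cell counts and a membrane-integrity stain. Avoid relying on MTT, which catechols can reduce directly. Choose two doses that preserve viability, add vehicle and hydroxytyrosol-only wells, and follow the planned schedule. Wash before loading the probe, normalize to viable cells, and analyse the three experiments as the replicates.

Protection is supported if lipopolysaccharide raises cytokines and oxidation, and hydroxytyrosol reduces both with viability intact. Preserved junction transcripts and increased antioxidant transcripts would strengthen that reading.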